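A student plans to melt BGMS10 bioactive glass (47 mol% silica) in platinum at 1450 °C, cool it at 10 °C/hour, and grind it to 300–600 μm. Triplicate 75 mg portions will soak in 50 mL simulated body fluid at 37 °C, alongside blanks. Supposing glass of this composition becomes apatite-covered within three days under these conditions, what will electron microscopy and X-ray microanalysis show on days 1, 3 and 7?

The three-day expectation applies to a glass, so it carries over only if this preparation leaves the material amorphous. Apatite formation depends on the glass releasing cations, developing a hydrated silica-rich surface and accumulating calcium phosphate. The same overall composition can behave quite differently once those cations are held in crystals.

At 10 °C/hour, cooling from 1450 °C to a glass transition at roughly 650 to 700 °C takes more than three days, including some tens of hours in the range where crystals grow readily. A melt with only 47 mol% silica has a fragmented network that rearranges easily, which is why such compositions are normally quenched. BGMS10 resists crystallisation better than 45S5, but that advantage concerns comparatively short sintering treatments and is unlikely to survive such slow passage through higher temperatures. Extensive crystallisation, mainly to calcium- and magnesium-bearing silicates, is likely, and grinding will not reverse it.

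The resulting glass-ceramic need not be inert, since residual glass and some silicate crystals can still support apatite growth. Its reaction will probably be slower and less uniform, however, and the blanks cannot reveal that the starting material has changed.

The likeliest observations are therefore mostly bare, multiphase fracture surfaces with strong silicon signals on day 1, selective etching and scattered calcium phosphate deposits rather than full coverage on day 3, and more extensive but possibly still patchy deposits on day 7. The exact timing depends on which phases form and cannot be inferred from the behaviour of the glass. To test the intended material, the student should quench the melt into water or onto a cold plate, dry and grind it, and confirm an amorphous X-ray diffraction pattern. Those granules should show early deposits on day 1, a calcium- and phosphorus-rich covering by day 3, and a thicker layer with a weaker silicon signal by day 7.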